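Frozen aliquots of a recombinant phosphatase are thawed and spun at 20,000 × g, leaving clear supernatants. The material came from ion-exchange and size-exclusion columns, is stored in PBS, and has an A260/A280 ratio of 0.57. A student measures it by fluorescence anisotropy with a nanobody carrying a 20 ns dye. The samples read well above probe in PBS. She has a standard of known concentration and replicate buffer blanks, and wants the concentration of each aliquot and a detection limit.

Question 1. When can a clear sample raise this probe's anisotropy without any target binding, and does that apply here?

Answer. It can happen in crude freeze-thaw lysate, where dissolved DNA and RNA survive the spin and may slow the probe's rotation. Such samples need nuclease digestion first. This protein, however, is column-purified, and a ratio of 0.57 is typical of protein essentially free of nucleic acid. Digestion would offer nothing, so she can interpret the rise as binding in the usual way.

Question 2. How should she obtain the concentrations?

Answer. She should dilute the standard in PBS, hold the probe concentration constant, and fit anisotropy against concentration over the linear range below saturation. She then dilutes each aliquot into that range, reads its concentration from the line, and multiplies by the dilution factor.

Question 3. How should she set the detection limit?

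Answer. She should calculate 3.3σ/slope, taking σ as the standard deviation of probe in PBS alone. Buffer blanks are appropriate because they match the solution her samples are in.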